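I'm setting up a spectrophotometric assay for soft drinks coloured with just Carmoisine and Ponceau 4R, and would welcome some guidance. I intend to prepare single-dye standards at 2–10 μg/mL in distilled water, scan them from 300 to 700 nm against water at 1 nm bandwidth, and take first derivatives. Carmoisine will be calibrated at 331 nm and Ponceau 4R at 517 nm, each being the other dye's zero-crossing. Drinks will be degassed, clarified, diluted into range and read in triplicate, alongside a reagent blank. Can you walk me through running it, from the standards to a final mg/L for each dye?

What I am measuring here is spectral slope, so each dye disappears where its own spectrum is flat. Ponceau 4R peaks near 331 nm and Carmoisine near 517 nm, which makes the assignments sensible. With either dye absent, its channel should read essentially zero. A misplaced crossing would let the other dye leak in, but the single-dye standards will show this directly.

I also wonder what else could supply a slope, especially at 331 nm. Sugar, citrate and benzoate contribute almost nothing there, and with no caramel or other colouring, clarification and dilution should leave little background. Clarification might remove some dye, although these soluble dyes should largely remain in solution, and one spiked drink will confirm recovery.

So I would run it as planned. I would prepare 100 µg/mL stocks, corrected for dye purity, and dilute 0.2, 0.4, 0.6, 0.8 and 1.0 mL to 10 mL. I would scan everything in quartz cells with identical smoothing and derivative settings, confirm the crossings, and fit signed amplitude against concentration at 331 nm for Carmoisine and 517 nm for Ponceau 4R. After degassing, clarifying and diluting each drink, I would subtract the reagent blank's amplitude, subtract the calibration intercept and divide by the slope. Multiplying by the total dilution, including clarifying reagents, gives mg/L, since 1 µg/mL equals 1 mg/L. For example, 5 mL taken to 50 mL and reading 3.8 µg/mL means 38 mg/L. I would report the triplicate mean and standard deviation for each dye.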